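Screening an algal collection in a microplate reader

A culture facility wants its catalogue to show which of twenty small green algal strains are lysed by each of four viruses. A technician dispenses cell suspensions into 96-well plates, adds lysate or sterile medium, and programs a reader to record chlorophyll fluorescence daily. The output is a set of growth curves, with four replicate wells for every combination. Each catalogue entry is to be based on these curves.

Each curve arises from the summed fluorescence of cells growing and dying in suspension. It therefore describes lysis in liquid. A strain that grows normally in a well may be cleared by the same virus in soft agarose, and occasionally the opposite occurs. On less susceptible hosts, liquid screening may overlook roughly half of the pairs that clear in agarose. Neither extra wells nor a highly susceptible control will expose the gap.

1. Assay every strain both in liquid and in agarose, with lysate, starter culture, light and temperature in common. Include reference viruses, since published scores may no longer hold.
2. Embed exponentially growing cells in medium containing 0.15% agarose. Apply duplicate 3 µl spots of lysate. On day seven, grade clearing as strong, small or turbid, or absent.
3. Start wells at about 10^6 cells and 10^7 particles per ml. Divide infected by control fluorescence over about fifteen days, examining the entire curve for slow lysis or regrowth.
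4. Count particles in all cultures and calculate ln(final concentration / initial concentration), because virus can accumulate without visible lysis. Confirm increases by titration on the isolation host against a cell-free control.
5. Repeat discordant pairs with serial dilutions. Discrete plaques at high dilution indicate propagation, whereas concentrated lysate might clear a spot without replicating.
6. Catalogue agarose lysis, liquid lysis and virus production separately. Mark reproducible disagreements as assay-dependent and double negatives as "no detected lysis".

The reason for the difference is unsettled. Growth conditions, dose and ease of detection may all contribute. Its size is known only for a narrow range of algae, so it must be measured for each collection and cannot be applied as a correction. For strains unable to grow in agarose, vary the dose in wells and confine the entry to liquid culture.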